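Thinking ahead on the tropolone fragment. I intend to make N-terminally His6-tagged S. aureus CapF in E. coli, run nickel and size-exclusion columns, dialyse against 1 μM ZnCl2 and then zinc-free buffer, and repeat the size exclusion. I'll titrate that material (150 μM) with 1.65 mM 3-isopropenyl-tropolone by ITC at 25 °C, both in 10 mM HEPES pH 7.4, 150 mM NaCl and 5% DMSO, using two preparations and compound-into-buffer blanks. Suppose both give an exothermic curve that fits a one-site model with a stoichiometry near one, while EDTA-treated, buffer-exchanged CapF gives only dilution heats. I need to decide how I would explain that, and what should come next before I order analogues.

Tropolones chelate metals through their adjacent oxygens, and CapF carries one zinc in its cupin domain. A saturable exotherm at about one ligand per subunit, reproduced in two preparations and lost after EDTA, fits coordination of that zinc. Matched DMSO and the blanks account for mixing heats.

Could zinc on the His6 tag be responsible? EDTA would strip that too, so the amounts have to decide it. An exposed tag binds zinc fairly weakly, roughly in the micromolar range, and exchanges it readily. Loading at only 1 μM, followed by zinc-free dialysis and another size-exclusion run, should leave little there while the enclosed native site keeps its metal. To explain my curve, the tag would have to retain nearly a full equivalent in both preparations while the native site stayed silent. If both bound ligand, I would expect a stoichiometry well above one or a second phase. Neither scenario is a good fit, so the tag is no reason to remake the protein.

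What ITC cannot supply is the binding pose or the effect on catalysis, and those determine which analogues are worth buying.

I would explain the result as one-to-one, metal-dependent binding, most likely at the cupin zinc. Next I will test inhibition of CapF activity and pursue a co-crystal or soaked structure, then order analogues that keep the chelating oxygens and extend into the available pocket space.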